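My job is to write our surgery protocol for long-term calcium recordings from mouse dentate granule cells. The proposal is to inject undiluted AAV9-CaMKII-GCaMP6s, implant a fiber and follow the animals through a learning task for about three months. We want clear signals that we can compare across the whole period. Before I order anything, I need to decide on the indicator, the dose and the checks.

These traces come from neurons that have been making a calcium-binding protein for weeks, so I have to consider what it does to them. With 200 nL at 10^13 vg/mL or more, this vector causes dozens of generalized seizures per mouse and some deaths. Switching to jGCaMP8s would bring the same problem.

The trigger is the high dose of the particular indicator, and granule cell expression is enough. GCaMP6s makes those cells more excitable, which is my leading explanation for the seizures. At the molecular level, it might buffer calcium or its calmodulin might disturb L-type channels, and I have no reason to prefer either.

My main decision is what to inject. GCaMP6f nearly eliminates seizures over twelve weeks in adults without optical implants. So does 200 nL of the GCaMP6s virus diluted 1:50, to nominally 2 × 10^11 vg/mL. I won't count on a promoter swap, since synapsin-driven GCaMP6s also causes seizures when Cre-dependent AAV1 targets it to granule cells.

Our mice will carry fibers, so I need to see for myself that the signals are usable and the EEG stays normal. Checking only at the beginning and end would be inadequate. Unimplanted mice seize mainly at weeks 6–8 and then mostly settle, while implanted ones can start at weeks 2–4.

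In our first animals, I will record video, EEG and EMG for 24–48 hours every week, from week 2 through at least week 10. I will calculate 19–23 Hz EEG power in 5-second windows advanced by 2 seconds, flag excursions above 2–3 standard deviations, and inspect each one. I will also look for fluorescence that builds slowly, rises sharply, plateaus and declines, although short sessions can miss this.

Affected mice will be analyzed separately, and untrained controls will be matched for time since injection. I am ordering GCaMP6f, with fiftyfold-diluted GCaMP6s as the fallback should we need a slow indicator.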